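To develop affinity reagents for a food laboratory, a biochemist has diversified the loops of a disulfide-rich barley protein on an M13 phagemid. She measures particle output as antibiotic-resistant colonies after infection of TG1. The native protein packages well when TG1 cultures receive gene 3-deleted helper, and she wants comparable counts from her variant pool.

Yield equals the number of producing cells times their average output. If harmful variants stay in their original cells, only those cells' contribution is lost. If they travel through F pili, other producers suffer too. This unproven mechanism could explain why superinfected libraries sometimes yield several logs below their parent, so she should compare both directly.

Closing that route requires F-negative producers, which also exclude helper phage. It follows that, if her pool underperforms, she should establish helper DNA in DH5alpha first and then electroporate the purified pool. Cloning, recovery and counting stay in TG1.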